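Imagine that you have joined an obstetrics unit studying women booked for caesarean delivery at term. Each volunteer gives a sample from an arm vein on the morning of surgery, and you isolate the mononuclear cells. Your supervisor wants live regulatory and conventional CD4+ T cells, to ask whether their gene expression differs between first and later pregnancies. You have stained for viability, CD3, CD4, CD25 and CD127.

Now, some of you heard "term pregnancy" and reached for a CD26 antibody. Remember when that helps. In decidua, some Tregs express CD127, so we sort CD25-high CD26-low cells to avoid losing them. We also keep the conventional gate broad there, because the tissue is full of effectors, probably including its PD-1-high FOXP3-negative cells. Even that advice gets mixed results between labs, and you would have to test it yourself.

But where did today's cells come from? They came from an arm vein. These are circulating cells, and low CD127 remains a useful Treg marker in a pregnant woman's blood.

So use the panel you have. Find your live, single CD3-positive CD4-positive cells. Collect the CD25-high CD127-low population as Tregs and the CD25-low CD127-positive population as conventional cells. Apply the same rules to both groups of women. Then, as you would after any new sort, fix a little of each fraction and check FOXP3 and Helios. The remainder can go for RNA extraction.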